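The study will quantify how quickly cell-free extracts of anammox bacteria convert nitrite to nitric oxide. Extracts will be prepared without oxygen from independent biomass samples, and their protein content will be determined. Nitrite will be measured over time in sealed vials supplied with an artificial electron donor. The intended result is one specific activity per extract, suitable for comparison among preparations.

**Incubation.** All primary rates will come from static vials with a large headspace. Extra gas volume raises activity, probably by drawing off inhibitory NO. The same reasoning would suggest shaking, yet shaking has been observed to depress activity in "Ca. Kuenenia" extract and could bias our estimates downward. Mixing also has little to offer, since dilute extract makes NO slowly and diffusion should clear a shallow layer within minutes.

The effect is sparsely documented, and its size and mechanism are unknown. Agitation will be adopted only if it outperforms standing incubation in parallel replicates, each condition having its own enzyme-free blanks.

**Reactions.** Anoxic mixtures will contain 200 mM phosphate (pH 6.2), 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 20–40 µg/mL protein. We will avoid lower pH and ascorbate above 2 mM, which can inflate rates through abiotic reduction. After nitrite is added to 0.5 mM, each 0.3 mL reaction will be sealed in a 20 mL vial and placed on a stationary shelf at 30 °C in darkness.

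**Sampling.** Time points will span two to four hours. At 20 µg/mL, consumption should be around 50 µM per hour, so a half-hour assay would remove only about 5% of the substrate. Loading and duration will be adjusted to give measurable, linear depletion.

**Calculation.** Specific activity in nkat/mg will equal the blank-corrected consumption rate in µM/s divided by protein in mg/mL. Roughly 0.7 nkat/mg will serve as a reference for crude extract.

**Validation.** Leaving out extract, ascorbate or mediator should each remove nearly all activity. Because NO can be reduced further, it will not be the sole measure of turnover. Reactions with ¹⁵N-nitrite under helium will be analyzed by GC-MS, with dissolved gases estimated from Henry's law. Nitrite consumed should equal NO + 2 × N₂O + 2 × N₂ on a molar basis, and ammonium formation should be negligible.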